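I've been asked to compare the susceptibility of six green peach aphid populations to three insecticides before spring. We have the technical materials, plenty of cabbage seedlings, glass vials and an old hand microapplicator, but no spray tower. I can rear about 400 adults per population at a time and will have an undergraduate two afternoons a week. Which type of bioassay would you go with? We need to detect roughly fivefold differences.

I'd use a leaf dip on your cabbage, following the IRAC aphid method. It needs no special equipment, is easy to teach, covers both contact and ingestion, and should comfortably resolve fivefold differences.

Dissolve each material in acetone and dilute into water with 0.01% Triton X-100 or Tween-80, keeping the surfactant constant and acetone at 1% throughout, including controls. Technical materials contain no wetter, and lipophilic ones can look inactive on waxy leaves without one. Dip 35 mm discs for ten seconds in freshly mixed solution, dry them, and lay them underside up on 1% agar in ventilated cups. Add ten young wingless adults each and hold at about 20 °C with 16 hours of light. Score at 72 hours, counting aphids that cannot right themselves as dead. Feeding blockers such as flonicamid need about five days, and spirotetramat should be tested on nymphs.

Run a range finder in tenfold steps first. Then use five concentrations in threefold steps plus a control, with two cups each. That takes 360 aphids for all three insecticides, so it fits one batch. Repeat with three separate batches to reach 60 aphids per concentration. Two populations a week means 72 cups and about nine weeks of testing, with your student setting up on Monday and scoring on Thursday. Change the pairings each round so that population differences aren't confused with week effects.

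Fit probit curves and compare LC50 ratios with 95% confidence limits against a susceptible strain, or your most susceptible population. Aim for control mortality below 10% and repeat runs above 20%. Nudge each aphid and let it withdraw its stylets before lifting it, since rough transfers kill controls.

Topical dosing, at about 0.25 µL in acetone, is better if a compound won't stay dispersed in water or you need a dose per aphid, but it is slower and the applicator would need calibrating. If a fully dissolved compound kills poorly this way, check whether 0.01% Tween-80 in all doses and controls helps before changing solvent or raising the dose. Coated vials are quickest for fast contact poisons such as pyrethroids, but suit slow compounds poorly because aphids deteriorate off the plant.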